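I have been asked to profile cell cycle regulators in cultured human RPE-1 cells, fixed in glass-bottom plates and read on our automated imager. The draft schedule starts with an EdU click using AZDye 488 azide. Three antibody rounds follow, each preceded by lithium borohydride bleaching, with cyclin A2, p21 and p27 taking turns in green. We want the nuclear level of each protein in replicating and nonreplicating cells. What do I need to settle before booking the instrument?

A quick analysis could credit replicating cells with extra cyclin A2, p21 or p27 that is really light from EdU. In paraffin sections of mouse intestine, this clicked dye stays bright through two borohydride treatments. I do not know whether it does so in cultured cells, so I cannot count green as free yet. Cyclin A2 would fool me most easily, because I expect it in those nuclei anyway.

I can settle this with a spare well.

1. I will click EdU and add a Cy3 antibody stain, which should bleach and so will tell me whether the reagent is active.
2. I will image a field containing both EdU-positive and EdU-negative nuclei and save its position.
3. I will apply the bleach intended for the real plates, 1 mg/mL lithium borohydride for 15 minutes, and wash.
4. Before adding more antibody, I will reimage that field at the original settings and at those for the next round. A remnant that looks dark at a short EdU exposure could still cross the threshold for a dim protein.
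5. If Cy3 has not disappeared, I will repeat with fresh borohydride before judging green.
6. I will compare the nuclei that were EdU positive with their negative neighbors.

If the labeled nuclei drop to background at the next round's settings, I can reuse green for this dye and preparation. If they still stand out, green belongs to EdU from the click onward, which costs me one channel per later round. An antibody that has to be green can go first instead. I would image it, bleach, verify that it has vanished and then click, since that reaction still works after borohydride.

I will book the spare well first and draft the panel with no green antibodies after the click, releasing the channel only if that well clears.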